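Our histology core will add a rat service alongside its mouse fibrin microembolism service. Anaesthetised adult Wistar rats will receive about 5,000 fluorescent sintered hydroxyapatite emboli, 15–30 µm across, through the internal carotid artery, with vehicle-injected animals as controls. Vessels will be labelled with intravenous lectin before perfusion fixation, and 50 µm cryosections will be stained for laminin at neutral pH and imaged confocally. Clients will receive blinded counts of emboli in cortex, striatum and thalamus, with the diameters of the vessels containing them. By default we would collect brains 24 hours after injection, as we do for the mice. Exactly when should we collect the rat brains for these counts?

Let's start with why the clock matters in the mice. Fibrin emboli lyse, fragment and wash onward, so a count records whatever remains at the chosen hour. If our rat emboli behaved similarly, we would need their clearance curve before borrowing that time point. But sintered hydroxyapatite is a ceramic, untouched by plasmin and practically insoluble over this period at blood pH. Our neutral staining will not dissolve it either.

Could the particles move instead? At 15–30 µm they are rigid and several times wider than a capillary, so we expect them to wedge in small arterioles on their first pass. Some may settle a little further along, but that will not carry them from cortex to thalamus. Regional counts should therefore reach a plateau early and stay there.

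Next we consider the vessel around each particle. Endothelium can envelop an embolus and expel it into the surrounding tissue, which would leave us without a containing vessel to measure. For particles this large, that generally unfolds over days to weeks, as does substantial wall remodelling. This argues against a long survival, but leaves little to worry about at one day. Local swelling may affect calibre somewhat, yet the wall at the lodging site is propped open by a particle whose size is fixed.

We might also worry that an occlusion keeps lectin out of the very vessel we want. Laminin covers that, because it outlines the basement membrane regardless of flow. Finally, the blade could dislodge some hard particles, but it would do so at any collection time, so changing the hour gains us nothing.

We are left with a broad window, from shortly after lodging until remodelling becomes appreciable, and little risk that the exact hour will materially affect the counts. We should collect at 24 hours as usual, with no timing pilot.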